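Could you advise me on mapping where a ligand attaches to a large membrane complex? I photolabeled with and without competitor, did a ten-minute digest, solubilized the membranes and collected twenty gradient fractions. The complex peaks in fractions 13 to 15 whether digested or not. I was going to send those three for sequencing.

Run all twenty and the pellet on gels first, detecting label and protein. A nicked complex can keep nearly the same position while leaving a large, strongly labeled fragment near the top. Sequence competable bands wherever they occur, because that fragment could sit beside contaminants that also bind your ligand. Then label and digest purified complex and load it without fractionation. Labeled bands appearing there but missing from 13 to 15 suggest shedding. This behavior is only sparsely documented, but make both checks before stating where your label lies.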